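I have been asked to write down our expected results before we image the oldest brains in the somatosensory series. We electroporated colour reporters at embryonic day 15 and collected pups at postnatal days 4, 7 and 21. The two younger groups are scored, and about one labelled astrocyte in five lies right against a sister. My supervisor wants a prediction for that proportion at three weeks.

Predict about 20% again at day 21. My first instinct was to put down a few percent, because hardly any astrocytes still divide by then, but that would be severalfold too low. The number of these doublets depends on both their formation and their separation, and the two slow together. Early sisters move away from each other, whereas later ones travel little and some seem to remain in contact.

To test the prediction, I will keep the scoring identical across ages. A doublet means sister nuclei less than one mean nuclear diameter apart in three dimensions, roughly 6 µm. Each mouse gets one value, 100 × cells in doublets / labelled astrocytes scored. I will stain neighbouring sections for Ki67, expecting the cycling fraction to collapse while the doublet curve stays level. In the next litters, EdU given 24 or 48 hours before collection on days 4 and 7 will let me check whether sisters really separate more slowly.

The evidence behind my number is limited, so a modest age difference would not surprise me.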